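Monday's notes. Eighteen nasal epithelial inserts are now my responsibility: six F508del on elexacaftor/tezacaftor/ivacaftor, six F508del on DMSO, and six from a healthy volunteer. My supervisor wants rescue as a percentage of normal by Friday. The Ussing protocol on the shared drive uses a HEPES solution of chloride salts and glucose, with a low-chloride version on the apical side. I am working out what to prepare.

The recipe has no phosphate, and that is the first thing to fix. Triple-rescued F508del current falls in its absence, whereas normal CFTR current does not. Dividing by the volunteer's value would therefore carry the loss straight into Friday's answer. Having grown the cells in phosphate-containing medium will not protect me.

Both solutions will get 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄ in place of 4.9 mM KCl. I will add calcium from a separate stock, adjust to pH 7.4 at 37°C, and look for cloudiness. The enhancement needs apical sodium, so my low-chloride side must use sodium gluconate. Amiloride can deal with the sodium channel current.

Triple-treated cells pass considerable current before forskolin, so I will take the drop after CFTRinh-172 as I. My reported figure will be 100 × I(treated)/I(healthy), with DMSO beside it.

The evidence behind this is limited, and I do not know the size of the effect in these nasal cells. I will request spare inserts to run with and without phosphate at equal potassium, chloride and pH.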